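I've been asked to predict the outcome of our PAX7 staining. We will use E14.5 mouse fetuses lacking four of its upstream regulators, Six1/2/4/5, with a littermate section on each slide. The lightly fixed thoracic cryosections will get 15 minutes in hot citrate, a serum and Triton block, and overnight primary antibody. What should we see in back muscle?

Processing will be identical, but visibility may not be, because the deletion can affect the readout itself. Cells that cease to give signal go uncounted, whatever the reason. I know a similar trap from macrophages: stimulated normal cells rupture and stop adding to a well's fluorescence, so their response is understated beside mutants that stay intact. My cells wouldn't burst, but they probably contain too little PAX7 for this stain. I therefore expect bright littermates and blank mutants, inviting the false conclusion that progenitors are already gone.

A stain adequate for littermates is inadequate for this genotype. To see its remaining cells, I need to add acetone at −20°C for 10 minutes and air-dry for another 10 before blocking. I'll check acetone with and without citrate against citrate alone on neighbouring mutant sections, omitting primary antibody on a few, then process both genotypes the best way. On the limited evidence available, I should then find a much reduced population in mutant back muscle.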